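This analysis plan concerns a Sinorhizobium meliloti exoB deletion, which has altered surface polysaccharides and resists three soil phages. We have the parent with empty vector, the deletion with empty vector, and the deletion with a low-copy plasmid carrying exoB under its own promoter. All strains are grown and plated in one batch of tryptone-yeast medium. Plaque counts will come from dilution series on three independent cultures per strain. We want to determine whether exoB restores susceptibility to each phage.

The analysis will compare the strains directly on the single medium. Complementation of a sugar-metabolism gene needs extra care when a sugar is added to drive expression, because that sugar can reverse the phenotype without the gene. Here exoB is expressed from its own promoter and nothing is added to induce it. All strains encounter the same nutrients, so no series with and without sugar is needed to interpret a difference between them.

1. For each culture and phage, we will choose a dilution with separate, countable plaques. The titer is the plaque count divided by the product of the volume plated in milliliters and the dilution, expressed as a fraction. Clearing without individual plaques will be recorded but not converted to a titer.
2. We will calculate efficiency of plating by dividing the titer on each deletion strain by the titer on the parent from the same run.
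3. Where no plaques appear, we will report an upper bound based on one plaque at the most concentrated dilution plated.
4. We will show all three replicate values and, where all are measurable, their geometric mean. Each phage will be analyzed separately.
5. We will confirm that the deletion with empty vector retains its resistance, and then compare it with the deletion carrying exoB. A consistent return to about the parent's level will count as full complementation. A consistent but smaller increase will count as partial complementation.
6. If a phage shows no recovery, we will check the construct and its expression, and consider a second mutation or an effect on neighboring genes.

Where susceptibility returns, the report will attribute it to exoB without any qualification about an inducer. It will name the medium, as for any plating result, and conclude that loss of exoB accounts for the restored portion of the phenotype under those conditions.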